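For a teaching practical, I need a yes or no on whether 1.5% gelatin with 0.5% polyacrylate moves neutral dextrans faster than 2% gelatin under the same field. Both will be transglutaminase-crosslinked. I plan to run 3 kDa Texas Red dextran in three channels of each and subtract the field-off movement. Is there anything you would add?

A hasty write-up might claim that your ratio holds for every size. Bigger dextrans slow down in gelatin and speed up in the blend, so their ratio can be about triple yours. Labs differ on this, so compare sizes in your own gels before making such a claim.

You are asking only which gel is faster, and the blend wins at 3, 10 and 70 kDa alike. Keep your single tracer, compare the mean (v_on − v_off)/E for the two gels, and report the ranking.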